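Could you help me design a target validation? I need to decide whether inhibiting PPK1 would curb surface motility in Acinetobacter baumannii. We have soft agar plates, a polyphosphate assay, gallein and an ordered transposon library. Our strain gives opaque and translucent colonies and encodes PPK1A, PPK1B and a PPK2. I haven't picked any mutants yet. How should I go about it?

Start from the fact that several enzymes feed one pool. In such cases it is tempting to choose the mutant with the least product as a stand-in for a drug. But share of production and control of a trait are separate properties. Choosing by polyphosphate would probably hand you the PPK1B mutant, and its normal spreading could persuade you that inhibitors are pointless.

PPK1B loss can deplete the polymer and leave motility and biofilm intact. Loss of the weaker PPK1A can reduce both behaviours while barely touching the pool. This is unexplained, and findings vary between laboratories, so establish it for yourself.

Take mutants of both PPK1s, plus PPK2, whatever their polyphosphate levels. Use opaque cells of matched passage. Run each and the parent with vehicle or gallein, trying doses around 100 micromolar against growth curves. Fit a two-way ANOVA for genotype, treatment and their interaction, with Tukey comparisons. The relevant mutant should resemble the treated parent and show no further decline with gallein. Make sure that your plates could reveal a further decline, then confirm with an independent allele.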